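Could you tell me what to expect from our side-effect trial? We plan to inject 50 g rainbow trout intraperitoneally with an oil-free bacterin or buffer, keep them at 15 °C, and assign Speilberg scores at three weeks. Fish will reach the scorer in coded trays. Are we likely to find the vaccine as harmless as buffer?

Scorer bias would be the usual worry, but your coded trays deal with that. I am more concerned that one sign is standing for every kind of injury. When detection needs something extra, real effects lacking it disappear. In proximity labelling, for instance, a protein can sit beside the tagging enzyme and be missed because it takes the tag poorly, possibly through having few accessible attachment sites.

Your score needs adhesions, and considers pigment only at grades 5–6. Expect low scores in both groups, and a misleading impression of equivalence. Trout develop pigment without adhesions, and plain bacterin may leave spots in roughly half at three weeks, although that figure rests on little evidence.

Score pigmentation 0–3 and adhesions 0–3 in separate columns, looking closely at the fat under the injection site. Add uninjected fish and a ten-week sample. Neither column captures fluid or microscopic fibrin, so note distension and free fluid in each fish, and stain the injection site, anterior kidney, spleen, liver and heart with martius scarlet blue. Judge fibrin against same-day controls, since unvaccinated fish have some too.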